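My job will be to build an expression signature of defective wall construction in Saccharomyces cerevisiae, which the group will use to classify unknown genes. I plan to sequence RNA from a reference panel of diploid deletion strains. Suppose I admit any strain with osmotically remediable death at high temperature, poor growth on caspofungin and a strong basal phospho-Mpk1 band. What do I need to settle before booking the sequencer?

I must first assay each candidate's internal glycerol per A600, unstressed in log-phase YPD culture, against wild type and fps1Δ. My criteria would admit the S288c rgc1Δ rgc2Δ diploid, whose three symptoms come from unexported glycerol, and such strains would mislabel my signature. I'll also time Zymolyase lysis, which is unexpectedly slow in that diploid. Wherever glycerol is up several-fold, I'll remove GPD1 and GPD2 together and rescore all three traits, treating a known wall mutant identically in case it recovers too. High-glycerol strains showing specific rescue will stay off my panel.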